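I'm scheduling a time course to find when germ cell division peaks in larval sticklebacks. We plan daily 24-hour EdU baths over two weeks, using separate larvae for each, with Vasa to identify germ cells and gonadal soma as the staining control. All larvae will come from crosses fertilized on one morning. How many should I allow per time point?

Uncertain ages are the usual worry, but your synchronized crosses take care of that. I would ask instead whether your signal requires something besides division. If a prerequisite fails, the activity looks absent, and replication merely repeats the error. Biochemists meet this when a protein attached to DNA seems to block a helicase's travel, though it probably just hampers loading.

Your prerequisite is that germ cells incorporate the analog, and somatic labeling cannot establish that. In larval zebrafish they can multiply with no detectable EdU while the soma labels, possibly through poor incorporation. Results there are mixed, and I can only suspect it in sticklebacks, but you could get a flat curve and miss the peak.

Before fixing numbers, count germ cells every two days to find an interval of growth. Within it, compare EdU with tyramide-amplified phospho-histone H3 staining, scoring nucleus-wide signal in Vasa-positive cells. If EdU misses that growth, switch to the histone mark, provided that it registers. Then calculate your sample size from the variation between larvae in the assay that works.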